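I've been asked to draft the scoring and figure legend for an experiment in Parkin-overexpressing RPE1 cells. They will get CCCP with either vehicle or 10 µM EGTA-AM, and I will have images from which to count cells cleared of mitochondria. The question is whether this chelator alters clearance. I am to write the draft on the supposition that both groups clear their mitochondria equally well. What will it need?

My first thought is of BAPTA-AM. At 10 µM it cuts general autophagic flux in these cells, so its block of clearance can't be called specific to mitophagy. But that worry starts with a block. I'm drafting for equal clearance, which is also how 10 µM EGTA-AM is known to behave in this line. With no inhibition to explain, I need no flux control and no lower dose.

So I'll do the ordinary analysis. I'll code the images, fix the definition of a cleared cell, and confirm that CCCP with vehicle gives substantial clearance. Then I'll calculate the cleared percentage for each independent experiment and plot the paired values. I'll give the mean difference with a confidence interval, so readers can see how small an effect we could have missed.

The wording should stay with the compound. EGTA binds Ca²⁺ slowly, and its loading may differ from BAPTA's, so equal clearance wouldn't show that calcium is irrelevant. I'll draft the legend to say that 10 µM EGTA-AM does not detectably alter CCCP-induced clearance, and keep the design as it is.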